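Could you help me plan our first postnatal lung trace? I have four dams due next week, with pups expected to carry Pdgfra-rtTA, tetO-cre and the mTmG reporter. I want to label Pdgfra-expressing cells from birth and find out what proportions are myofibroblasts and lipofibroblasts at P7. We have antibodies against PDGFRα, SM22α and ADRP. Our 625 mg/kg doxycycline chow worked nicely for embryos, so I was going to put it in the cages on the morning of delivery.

A newborn does not eat chow, so drug placed in the food hopper reaches it through milk, probably in amounts too small for thorough labeling. Your plan risks missing much of the lineage, and injecting the dam would use the same route. The essential change is to inject the pups at birth.

1. Leave the dams on their normal diet until they deliver. Earlier exposure marks embryonic populations, including some endothelial cells.
2. Have doxycycline ready in sterile saline. A concentration of 10 mg/mL is convenient, although others can be used.
3. On P0, weigh each pup and give it a single intraperitoneal dose of 100 mg/kg. Calculate microliters as dose (mg/kg) × weight (g) ÷ concentration (mg/mL), so a 1.6 g pup needs 16 µL of that solution. Choose a needle no thicker than 30 gauge, and note any fluid that escapes.
4. Start your 625 mg/kg chow that same day and continue it until P7. You will be tracing cells that expressed the driver during the week, so avoid calling it a birth pulse.
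5. Section the first litter beside untreated pups of the same genotype. Those controls should show very few GFP-positive cells.
6. Determine efficiency by dividing the number of cells positive for both GFP and PDGFRα by all PDGFRα-positive cells.
7. Determine fate by scoring SM22α and ADRP among GFP-positive cells. Expect mostly myofibroblasts and a small minority of lipofibroblasts. Patchy labeling could give the same split, so it cannot replace step 6.
8. If efficiency disappoints, troubleshoot the injections first and then test additional doses on a small scale.

The advantage over chow alone rests on one laboratory's qualitative account, and the milk explanation is presumed. To see its size in your colony, give one litter chow only and compare efficiencies.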